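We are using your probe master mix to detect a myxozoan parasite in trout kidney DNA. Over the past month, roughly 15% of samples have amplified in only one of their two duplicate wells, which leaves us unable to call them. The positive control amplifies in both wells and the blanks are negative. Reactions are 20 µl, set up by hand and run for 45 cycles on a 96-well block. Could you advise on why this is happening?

The likeliest cause is very little parasite DNA, so that some wells receive no copies by chance. Check the Cq of the positive well first.

1. If it is above about 35, low copy number fits. Retest in triplicate with 5 µl of template, or re-extract from more kidney sites. Call repeat amplification a weak positive and the rest inconclusive.
2. If it is earlier, suspect missed template or evaporation. Check volumes and edge wells, mix the extracts, seal firmly and spin the plate.
3. If a 1:10 dilution amplifies better, the extract is inhibitory or overloaded. Dilute it or clean it up.
4. If late signals never repeat, consider sporadic contamination, which a few blanks can miss. Run 16 to 24 blanks, and replace reagents if any amplify.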